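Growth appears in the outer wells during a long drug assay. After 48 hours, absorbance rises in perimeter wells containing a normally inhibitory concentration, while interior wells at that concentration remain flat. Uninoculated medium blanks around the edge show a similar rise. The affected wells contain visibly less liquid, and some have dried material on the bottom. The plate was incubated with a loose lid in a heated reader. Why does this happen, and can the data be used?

This is almost certainly evaporation. The rise in uninoculated blanks, lost volume and dried deposits point to an optical artifact, and concentrating the drug would not normally permit growth. Contamination is much less likely, and microscopy or streaking an affected well will check it.

Exclude the perimeter wells, since blank subtraction cannot correct uneven drying or changed drug concentrations. Interior wells are usable if their volumes held and their controls behaved, but inspect the second ring carefully. Early edge readings may be usable up to the point where the blanks drift.

Next time, fill the perimeter with 200 µL of sterile water and use the inner 60 wells. Tape the lid or use an optically clear seal, checking that controls still grow normally. If drying persists, incubate in a humidified box and read at intervals.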